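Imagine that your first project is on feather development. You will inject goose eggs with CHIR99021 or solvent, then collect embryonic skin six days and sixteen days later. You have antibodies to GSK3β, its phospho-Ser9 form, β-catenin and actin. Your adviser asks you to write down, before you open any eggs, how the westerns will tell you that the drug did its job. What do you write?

Many of you will write, "Same amount of kinase, less activity." But at six days, treated goose skin gives a weaker total GSK3β band, and your rule could throw out good samples. Nobody knows why it weakens. There might be less in each cell, or a different mix of cells.

So should you insist on a weaker band? No, because the drop is temporary. By sixteen days after a day 9 injection, the band has recovered or, at a high dose, overshot.

And watch the phospho-to-total ratio. Keep the top constant, halve the bottom, and you have doubled it without adding a single phosphate. Show me both bands, and don't grade samples on Ser9, which this drug doesn't need.

Look instead at the protein that GSK3 sends for destruction, β-catenin. Run treated and solvent replicates at both times, and divide each target by actin. Check whether β-catenin rises beyond the scatter of your controls. Where it does, write that down as your pass rule, and leave GSK3β out of it.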